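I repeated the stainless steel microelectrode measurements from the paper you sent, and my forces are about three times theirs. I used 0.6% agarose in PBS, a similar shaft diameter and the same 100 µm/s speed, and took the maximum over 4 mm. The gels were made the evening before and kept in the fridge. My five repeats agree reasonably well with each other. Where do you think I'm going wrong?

My first suspect is that you and the authors are measuring with different tips, or reporting different parts of the trace, so you may not be doing anything wrong. Consistent repeats point to a systematic difference, and a threefold gap could be several smaller ones combined.

Look at where your maximum falls. If it is an early peak followed by a drop, it reflects puncture, which depends heavily on tip shape even at the same shaft diameter. Check under a microscope for a blunt or hooked tip or a shoulder of insulation, and try a fresh electrode. If force climbs all the way to 4 mm, it may be shaft friction, so clean the shaft, check that it is parallel to the travel, and keep at least 10 mm of gel depth. A blunt tip can also cause that climb by opening conical cracks and compressing the gel ahead, where a sharp, thin one tends to cut a straight crack. This may not hold in every setup, and sharp tips can give rising force too, so check both causes. Substantial withdrawal force suggests friction or adhesion, and filming an insertion with a dye that enters cracks (DiI at 2 mg/mL in ethanol) shows their shape. Then check whether the paper reports a maximum, a puncture force or an average, and over what depth.

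The gel is next. Overnight storage is normal, but a cold gel or a dried surface can raise the force, though I wouldn't expect temperature alone to triple it. Let it warm, sealed, for a couple of hours to the paper's test temperature. Weigh the flask before and after boiling and replace the loss with water, since stiffness rises roughly with the square of concentration. Check the agarose type too, as standard grades are much stronger than low-melting ones and could account for much of the gap.

Before remaking anything, spend two minutes ruling out calibration: a 1 g mass should read 9.81 mN. Then run your current electrode and a new one in both a warmed stored gel and a fresh gel set for about two hours, with three insertions each, at least 5 mm apart. That separates tip from gel in an afternoon.

If the gap remains, ask the authors for their agarose product, tip details and a raw trace. Meanwhile, your comparisons within one gel batch are still useful.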